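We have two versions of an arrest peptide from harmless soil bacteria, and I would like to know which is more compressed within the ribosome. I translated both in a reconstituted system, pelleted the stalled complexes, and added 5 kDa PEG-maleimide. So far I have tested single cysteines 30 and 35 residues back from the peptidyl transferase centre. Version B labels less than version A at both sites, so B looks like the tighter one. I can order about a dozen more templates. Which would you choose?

Use eight templates to add positions 20, 25, 40 and 45 to both versions. The outer sites matter because fully emerged cysteines label incompletely, with a ceiling that can differ about twofold between constructs. B could be extended with a low ceiling, or it could really be compact. Your two sites cannot settle that.

Label the whole set identically and quantify the shifted share of each peptidyl-tRNA, correcting for background. Average the outer positions where each curve is flat, then express A as a fraction of A's plateau and B as a fraction of B's. Moving inward, find the two positions between which each curve falls through 0.5. The version that drops farther from the transferase centre shelters more residues and is more compact.

Keep the remaining templates for extending any curve that has not flattened at either end, and check that RNase exposes the protected sites. Roughly 21–25 protected residues suggests extension and 31–35 suggests compaction. Those ranges rest on a single peptide, so scan known compact and extended references before applying them to yours.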